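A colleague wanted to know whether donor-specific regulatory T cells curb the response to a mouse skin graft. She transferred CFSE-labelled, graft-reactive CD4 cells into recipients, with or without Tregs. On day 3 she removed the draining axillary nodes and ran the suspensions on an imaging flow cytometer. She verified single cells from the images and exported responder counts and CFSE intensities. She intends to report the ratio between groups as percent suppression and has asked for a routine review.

The cell identification is careful, but these files cannot settle the question. Divided responders normally emigrate, and antigen-specific Tregs seem to delay their departure. A Treg-treated node may therefore look fuller and further divided even when overall proliferation is lower. The proposed ratio could have the wrong sign.

The essential revision is to follow the response across both time and anatomy.

1. Use recipients given only responders to locate the period covering first divisions, appearance in the spleen and declining node numbers. Then harvest both groups on successive days, starting from days 3, 4 and 5 and shifting as needed. Allow at least three to five animals per group per harvest.
2. Take the graft, spleen and a distant node along with the draining nodes. Obtain absolute responder numbers for each, excluding transferred Tregs.
3. Lay out CFSE profiles by site and day. Where both divided and undivided cells are plentiful enough to fit, calculate the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i. Applying this to the existing files will not restore departed cells. Late differences may also shrink, because the dye resolves about nine divisions at most.
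4. Assess death with Annexin V and viability staining. If the response is Th1, include CXCR3, because impaired homing could reduce graft counts.

Claim reduced proliferation if dilution and counts are lower across sites without extra apoptosis. If divided cells accumulate in the node while spleen and graft lag, suspect retention, particularly when control nodes are already emptying.

That interpretation comes from cell distributions in a single infection model and may not transfer exactly to grafts. A reasonable, though unvalidated, check is to block egress in extra groups with and without Tregs, using daily FTY720 from just before antigen exposure. Verify that the spleen contains almost no divided responders. Any remaining division deficit would be hard to attribute to egress.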